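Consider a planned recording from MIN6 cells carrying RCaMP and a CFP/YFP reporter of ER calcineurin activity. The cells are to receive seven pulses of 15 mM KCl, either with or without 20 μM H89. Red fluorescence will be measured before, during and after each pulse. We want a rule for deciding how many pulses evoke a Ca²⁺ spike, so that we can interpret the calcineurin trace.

At Ca²⁺ concentration c, an indicator's occupancy is approximately θ = cⁿ/(Kⁿ + cⁿ), where K is the half-saturating concentration and n is the Hill coefficient. A spike produces a signal ΔS = A × Δθ, where A is the indicator's full signal range.

Thus ΔS can sink into the noise during a real spike if either factor is small. Under H89, RCaMP does go flat in these cells while spikes persist. A small Δθ is the likely cause, though a reduced A is possible.

We therefore want a second indicator with a lower K and a different design. YC-Nano50 supplies both. Its CFP/YFP signal would mix with the calcineurin reporter's, so it goes with RCaMP into parallel cells lacking that reporter.

For those cells to be comparable, they must receive the same seven pulses, with and without H89 maintained throughout. Both indicators must follow the drug-free pulses. Buffer-only exchanges give the artifact level, B.

The rule follows: count each reversible, pulse-locked YC-Nano50 rise with ΔS > B, and report that count for the parallel cells without converting it to spike size.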